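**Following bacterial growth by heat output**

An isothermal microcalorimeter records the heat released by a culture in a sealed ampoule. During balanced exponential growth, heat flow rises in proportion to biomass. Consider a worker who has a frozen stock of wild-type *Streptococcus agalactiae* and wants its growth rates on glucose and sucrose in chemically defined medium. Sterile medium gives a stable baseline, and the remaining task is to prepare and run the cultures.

The history of the inoculum matters most. It is customary to condition bacteria overnight in the test medium, but defined medium can select *S. agalactiae* with mutations in *fabT*, which encodes the repressor of fatty acid synthesis. Mutants may make up a fifth or more of the cells after one to three cultures, and the calorimeter records their heat along with the rest. Exposure to defined medium should therefore begin as late as possible.

1. Streak the stock on Todd Hewitt agar. Raise separate overnight cultures from at least three colonies in Todd Hewitt broth.
2. Subculture in the same broth to an OD600 of about 0.4, and freeze a pellet from each.
3. Wash the cells twice in defined medium without sugar. Load ampoules at about 0.05, including a sugar-free culture to measure background.
4. Disregard thermal equilibration and the first one or two doublings. Fit the straight region of ln(baseline-corrected heat flow) against time, and record lag separately.
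5. If no steady slope emerges, repeat with a same-day preculture of two or three doublings in defined medium. Total the generations across all defined-medium steps, using log2(final OD/starting OD) for each.
6. Amplify and sequence *fabT* from the frozen pellets and the bulk contents of every culture ampoule. A single colony can miss a mixture.
7. Inspect for double peaks and for the overlapping traces that follow a frameshift. Divide mutant peak height by the sum of both heights to estimate the mutant share. Individual variants below about 15–20% may escape detection.
8. Regrow late-rising or discordant cultures in Todd Hewitt and retest them. Physiological adjustment should reset, whereas a mutation persists.

These precautions rest on limited evidence from one strain background in a low-potassium glucose medium. For other combinations, defined-medium preculture is acceptable if triplicate cultures remain wild type after one and three passages in both media.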